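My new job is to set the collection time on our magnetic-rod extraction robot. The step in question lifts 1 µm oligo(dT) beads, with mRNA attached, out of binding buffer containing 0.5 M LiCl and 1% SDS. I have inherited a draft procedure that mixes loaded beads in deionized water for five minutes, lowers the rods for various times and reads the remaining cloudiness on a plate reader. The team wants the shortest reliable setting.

What will the rods actually be collecting? My instinct says that water keeps charged beads apart and salt clumps them, but here the order can reverse. Five minutes in water is enough for clusters of roughly 3–6 µm, larger at higher bead concentration, and mixing will not prevent them. In our SDS buffer I should expect about 1.1 µm.

Clusters reach a magnet sooner, and any left behind look less cloudy for their mass. The draft could give me a time that leaves real samples partly uncollected.

I will therefore run the time series in binding buffer, using loaded beads probe-sonicated before each run and starting with our highest concentration. I will size them straight away and every five minutes, confirm singles under the microscope and sonicate again if they grow. Then I will choose the shortest time that meets our recovery target.

The evidence covers just one bead type with purified RNA, so I will verify the setting in lysate. Our dilute washes need separate timings because they may act like water.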